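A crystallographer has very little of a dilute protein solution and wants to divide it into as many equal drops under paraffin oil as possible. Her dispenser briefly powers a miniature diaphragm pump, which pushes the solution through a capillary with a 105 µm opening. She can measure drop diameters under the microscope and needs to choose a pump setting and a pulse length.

Most people would first turn the pressure down, reasoning from Poiseuille's law that volume is proportional to pressure times duration. That assumes the pressure arrives instantly.

Suppose instead that it climbs as P = kt while the motor starts, with k larger for a stronger drive. The meniscus holds until P exceeds 2γ/R, for interfacial tension γ and meniscus radius R. Flow therefore begins at t₀ = 2γ/(Rk).

If the threshold varies between shots by δP, the onset varies by δP/k. A weak drive thus starts both later and less predictably. Its pulses must be lengthened until every shot fires, and in practice its smallest repeatable drop can be about twice as large.

She should therefore maximize k by choosing full pressure. Starting at 10 ms, she should remove 1–2 ms per step, size replicate drops with V = πd³/6, and keep the shortest pulse that gives neither misses nor a jump in scatter. The ramp model is plausible but unverified, so she should confirm her choice with fresh drops of the actual solution.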